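A signal that can survive apart from its source records the past as well as the present. Read it as a current inventory, and you will find things where they are absent.

Consider nanovials, tiny open cups that each hold one cell and trap the antibody it secretes. While the cups are being loaded together, antibody drifts through the shared liquid and sticks in other cells' cups. Cells that secrete none of it then appear productive.

Or consider natural killer cells grown with activated T cells. On contact they acquire CD3, the surface protein used to recognise T cells, and a routine analysis excludes them as the wrong type. Both measurements detect the molecule correctly and mistake what it belongs with.

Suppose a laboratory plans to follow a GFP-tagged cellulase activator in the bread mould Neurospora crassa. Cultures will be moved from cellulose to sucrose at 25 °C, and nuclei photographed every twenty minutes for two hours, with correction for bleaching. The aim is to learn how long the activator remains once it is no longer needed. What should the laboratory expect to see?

Here, too, a detectable molecule stands in for something from which it can be separated. The green protein corresponds to the stray antibody or borrowed CD3, except that it needn't travel to mislead. It need only withstand the enzymes that digest its partner. If it does, the glow will fade more slowly than the activator, whose stay will be overstated.

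In another mould, Trichoderma reesei, an activator can be degraded while its GFP apparently stays in the nucleus, leaving steady nuclei and dark cytoplasm. For Neurospora this is only a suspicion, since fusions differ and free GFP leaks from nuclei in many organisms.

To settle it, the laboratory should freeze a sample with each photograph, extract it cold with protease inhibitors, and run an anti-GFP Western blot, which separates the whole fusion from free GFP at about 27 kDa. If nearly all the signal stays full-length, the photographs are a reasonable guide. If fragments take over, the activator's amount must come from the full-length band, corrected for loading.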